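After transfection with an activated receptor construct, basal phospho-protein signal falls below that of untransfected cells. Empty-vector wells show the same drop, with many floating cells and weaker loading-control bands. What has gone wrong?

The transfection itself is most likely killing your cells. Empty vector does the same thing, so the receptor isn't responsible, and weaker loading controls suggest that much of the drop is simply less protein per lane.

1. Reduce toxicity by halving both DNA and reagent, transfecting at 70 to 90% confluence and changing the medium after 4 to 6 hours. Allow a day's recovery before any serum starvation.
2. Include a reagent-only well. If it dies too, lower the dose further or switch reagents. If only wells receiving DNA suffer, even at low doses, try endotoxin-free plasmid preps.
3. Rinse off floaters, lyse cold with phosphatase inhibitors, load equal protein and normalize phospho signal to the total target protein.

A small GFP titration will identify the gentlest condition that still transfects well.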